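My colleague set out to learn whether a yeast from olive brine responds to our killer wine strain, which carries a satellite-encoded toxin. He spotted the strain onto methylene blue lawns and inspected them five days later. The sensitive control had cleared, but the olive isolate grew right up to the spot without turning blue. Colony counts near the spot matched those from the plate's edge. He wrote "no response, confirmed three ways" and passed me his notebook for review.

Scoring clearing, dye uptake and colony counts is standard, but the three share a blind spot: they detect only inhibition or death. Living cells may respond by elongating, producing a white, raised halo that appears late and passes for thick lawn. For now, his entry should read "no killing detected; morphology not assessed".

He should repeat the assay alongside a cured derivative confirmed to lack both the satellite RNA and killing activity. Since the timing is not well known, a known halo-forming pair should determine when he stops. Otherwise, checking every second day for two weeks is an untested starting point.

Ring or no ring, he should then examine lawn beside each spot and far from both, counting the ratio of elongated to normal cells by a fixed criterion in about ten independent replicates. Viability needs measuring again separately. Starvation can also lengthen cells, so a halo implicates the toxin only if the cured strain produces none. The isolate may well prove negative, but these checks must come first.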